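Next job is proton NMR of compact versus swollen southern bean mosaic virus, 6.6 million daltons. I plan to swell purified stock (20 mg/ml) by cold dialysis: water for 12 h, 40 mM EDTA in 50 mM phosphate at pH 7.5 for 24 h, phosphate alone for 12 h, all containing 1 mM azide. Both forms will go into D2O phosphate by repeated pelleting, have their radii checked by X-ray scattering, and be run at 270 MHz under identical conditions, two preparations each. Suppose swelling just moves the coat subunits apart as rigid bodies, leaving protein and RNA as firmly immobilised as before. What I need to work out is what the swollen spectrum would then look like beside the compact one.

Linewidth here depends on how quickly proton dipolar couplings are averaged. A particle of roughly 15 nm radius tumbles in about 3 to 4 microseconds, giving rigidly held protons linewidths of many kilohertz, whereas 10 ppm at 270 MHz spans only 2.7 kHz. A radius increase of roughly 10% slows tumbling by about a third, broadening the lines further.

Only the swollen sample undergoes EDTA treatment and two days of dialysis, so small molecules need not cancel between the spectra. Residual EDTA or released peptides and nucleotides could give sharp peaks even at tens of micromolar. However, the phosphate dialysis and repeated pelleting should remove them, with each pelleting giving perhaps a twentyfold or greater dilution. Breakdown after the last spin remains possible, but should be slight in fresh samples kept cold with azide. Any unexpected peaks could be tested by pelleting again and running the supernatant.

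Under the rigid-body assumption, the swollen spectrum should therefore look essentially like the compact one: a very broad, featureless envelope, largely lost in the baseline, with residual HDO and no new sharp protein or RNA resonances. The extra broadening would scarcely be visible. Substantial new narrow signals that sediment with the virus would indicate internal mobility and contradict the assumption.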